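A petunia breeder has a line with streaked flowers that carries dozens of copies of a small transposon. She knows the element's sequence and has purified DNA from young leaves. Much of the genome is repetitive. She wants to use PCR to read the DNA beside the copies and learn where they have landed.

Twenty cycles at 72°C with a tailed, outward-facing primer copy T element ends into 20T strands. Next, allow a walking primer with the same tail and ten degenerate bases only one to three cycles at 55–65°C. It primes with small probability p, giving 20Tp junctions. Background from N genomic site pairs requires two primings, giving Np², so counting sites alone exaggerates it. After dilution and tail-primer reamplification, expect discrete bands to be junctions, provided permissive cycles stay few. This mechanism is inferred, so check that neither first-round primer yields bands alone.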